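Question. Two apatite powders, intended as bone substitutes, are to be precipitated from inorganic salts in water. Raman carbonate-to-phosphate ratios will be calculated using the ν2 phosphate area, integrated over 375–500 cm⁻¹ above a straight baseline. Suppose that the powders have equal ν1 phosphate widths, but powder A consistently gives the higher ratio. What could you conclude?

Model answer. Crystallinity can alter relative ν2 area, but the matching ν1 widths give no reason to blame it.

Integration credits everything in a window to one substance, so it misleads when a second substance contributes there. Bone is such a case. Its organic matrix adds a shoulder near 393 cm⁻¹, which enlarges the apparent phosphate area and lowers the ratio unless it is fitted separately and excluded. Two bones could therefore differ in this ratio merely through their collagen content.

These powders, however, are made from inorganic salts and contain no matrix to produce that shoulder. Direct integration is appropriate, and we can conclude that A contains more carbonate relative to phosphate.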